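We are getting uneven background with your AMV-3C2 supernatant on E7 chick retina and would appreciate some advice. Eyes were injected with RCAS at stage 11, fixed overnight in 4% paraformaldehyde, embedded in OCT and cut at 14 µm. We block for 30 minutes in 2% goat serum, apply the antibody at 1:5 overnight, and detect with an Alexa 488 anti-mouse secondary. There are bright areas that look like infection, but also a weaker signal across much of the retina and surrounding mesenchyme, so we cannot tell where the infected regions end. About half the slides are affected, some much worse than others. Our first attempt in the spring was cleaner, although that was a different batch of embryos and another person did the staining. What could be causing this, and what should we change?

My best bet is uneven staining conditions, especially sections drying overnight, made worse by a light block. That fits the slide-to-slide variation and change of operator. Use a level, sealed humid chamber with about 200 µl per slide. Block for an hour in 10% goat serum with 0.1% Triton in PBS, spin both antibodies, and wash three times for 10 minutes after each. Compare the supernatant at 1:5, 1:20 and 1:50, with secondary at 1:500.

To separate the causes, stain neighbouring sections from a good and a bad embryo alongside an uninjected one, including secondary-only and no-antibody slides. If the haze disappears, it was the staining conditions. If it appears without antibodies, it is autofluorescence, so fix future eyes for two hours at 4°C in fresh paraformaldehyde. If it needs only the secondary, switch to a cross-adsorbed one.

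Signal that requires the primary and follows particular embryos may be real gag. RCAS may simply have spread widely by E7, but endogenous proviruses can also make gag, even in SPF eggs. This varies between embryos, so a clean uninjected control cannot exclude it. To tell them apart, stain adjacent sections with antiserum specific to your vector's envelope subgroup (usually A or B, whereas the endogenous loci are E). If the gag is endogenous, map infection by envelope and ask your supplier for gs-antigen-negative eggs.

Set your exposure against gag-negative uninjected retina from the same run. If the boundaries remain unclear, an in situ for your insert on adjacent sections should define them.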